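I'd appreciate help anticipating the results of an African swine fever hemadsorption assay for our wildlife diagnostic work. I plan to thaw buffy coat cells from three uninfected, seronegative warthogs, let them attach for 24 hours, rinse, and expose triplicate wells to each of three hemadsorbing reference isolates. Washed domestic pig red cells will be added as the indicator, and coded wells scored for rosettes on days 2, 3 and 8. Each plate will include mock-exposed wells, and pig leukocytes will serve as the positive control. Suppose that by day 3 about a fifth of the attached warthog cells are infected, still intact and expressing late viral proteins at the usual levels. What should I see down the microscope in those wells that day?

For an infected cell to be scored, it must make the viral adhesion protein CD2v, display it on its surface, capture red cells and remain in view. Your supposition covers most of that chain, since the cells are attached, intact and expressing late proteins normally. All three isolates hemadsorb, so their CD2v is functional, and there is little reason for warthog macrophages to transport it differently. Cells lost during thawing or rinsing are already excluded from your one fifth.

The species mismatch deserves a thought, because failed binding would hide a real infection. However, the attachment is between a virus-encoded protein and its ligand on the pig red cell, the same pairing as in your positive control. Warthog glycosylation would have to nearly abolish that binding, which is unlikely in so close a relative. Antibodies that inhibit hemadsorption are also no real concern with seronegative donors and rinsed cells. Macrophages may engulf some red cells, but too few to deplete an indicator added in excess.

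On day 3 you should see clear hemadsorption with all three isolates in cells from all three warthogs. Roughly one attached cell in five, perhaps slightly fewer, should carry a ring or berry-like cluster of pig red cells that stays put when you gently rock the plate. These should resemble the rosettes in the pig leukocytes, although their numbers may differ. The remaining cells and the mock wells should show only loose or occasional adherent red cells.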